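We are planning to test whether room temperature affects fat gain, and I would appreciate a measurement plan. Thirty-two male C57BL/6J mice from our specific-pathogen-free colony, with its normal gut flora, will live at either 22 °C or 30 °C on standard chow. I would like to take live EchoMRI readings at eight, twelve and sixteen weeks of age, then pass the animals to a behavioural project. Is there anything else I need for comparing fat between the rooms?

Your scans will do the job. I would ask for more if one group were germ-free. Such mice have a caecum about six times the usual weight, and their fat readings shrink by an unpredictable amount after they are killed and it is removed. In that setting I would rely on fat pads dissected blind. Your mice all have a normal flora and share a diet, so their caeca should be small and alike. You are also measuring them alive throughout, which keeps any effect of opening a carcass out of the comparison.

Here is the plan:

1. Take the eight-week scan as a baseline, then allocate cages to the two temperatures at random.
2. Check the instrument against its standard before every session.
3. Weigh and scan the mice at a consistent hour, alternating between rooms.
4. Compare the change in grams of fat, allowing for repeated measurements and shared cages.

Keep live fat mass as your primary outcome, and send the mice on to the behavioural project after the sixteen-week scan.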